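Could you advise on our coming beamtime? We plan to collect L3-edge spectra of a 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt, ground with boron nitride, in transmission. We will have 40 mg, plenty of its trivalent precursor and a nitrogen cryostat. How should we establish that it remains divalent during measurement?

Your two possible species differ very little in the property usually measured, and whatever coincides on one scale gets counted as one thing. Plant geneticists meet this when a true gene replacement and donor DNA inserted elsewhere give PCR bands of equal size.

Your scale is peak energy. A 5d electron lowers holmium's main peak by only about 0.5 eV, so you could discard an intact sample as oxidized.

Use the rising edge instead. Measure the salt, precursor and a 1:1 mixture with a simultaneous calibration foil, under vacuum, in an unfocused beam at 100 K or below. Take second derivatives with identical smoothing. The precursor has an extra minimum near 8073 eV, 2–3 eV below its peak, which vanishes on reduction and is weakened in the mixture. If your salt lacks it while both references show it at comparable noise, report the salt as predominantly divalent.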